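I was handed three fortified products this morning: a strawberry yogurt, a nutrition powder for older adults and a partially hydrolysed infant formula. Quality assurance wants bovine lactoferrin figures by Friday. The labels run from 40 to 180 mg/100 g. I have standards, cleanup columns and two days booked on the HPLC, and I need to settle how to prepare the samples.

My standards won't expose protein lost during extraction or heparin cleanup, so I'll spike each product and divide the increase by the amount added. Two warm pH 8 phosphate extractions may suffice. The formula worries me, since recoveries vary between labs and the reason is untested.

Anything under 90% gets pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. I'll include everything, because they work best together, and allow two or three extractions below 100 mg/100 g. Only one lab backs this mixture, so I'll verify it with fresh spikes.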